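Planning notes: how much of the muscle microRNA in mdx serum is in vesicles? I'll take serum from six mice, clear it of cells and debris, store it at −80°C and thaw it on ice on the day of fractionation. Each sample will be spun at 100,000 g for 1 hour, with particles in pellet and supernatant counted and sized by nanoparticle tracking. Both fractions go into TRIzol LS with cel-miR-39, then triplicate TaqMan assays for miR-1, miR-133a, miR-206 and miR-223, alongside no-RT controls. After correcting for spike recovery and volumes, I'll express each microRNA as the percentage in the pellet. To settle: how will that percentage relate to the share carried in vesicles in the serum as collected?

My first worry is that freezing could rupture vesicles and shift their microRNA into the supernatant. But this is a single thaw, in protein-rich serum that cushions membranes, with the cells already removed. Most small vesicles should survive. Even losing a fifth of their cargo would only turn a true 10% into 8%. To make a mainly vesicular microRNA look mainly soluble, I'd need to lose around half or more, which seems unlikely.

Next I wonder whether the spin separates the carriers properly. Allowing for cold serum's viscosity, I estimate that a 100 nm vesicle travels several centimetres in an hour, a 50 nm one roughly two, and a small Argonaute complex about a millimetre. In mouse-sized volumes, I should therefore collect most vesicles, miss some of the smallest, and pick up a little protein-bound RNA. That carryover matters mainly if the pellet holds only a few percent. Particle tracking will help check sedimentation, although lipoproteins will keep supernatant counts high.

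I expect the pellet percentage to be a reasonable approximation of the vesicular share in the serum as collected, probably a little low through incomplete recovery. I can proceed as planned and trust a clear majority or minority, without treating the figure as exact.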